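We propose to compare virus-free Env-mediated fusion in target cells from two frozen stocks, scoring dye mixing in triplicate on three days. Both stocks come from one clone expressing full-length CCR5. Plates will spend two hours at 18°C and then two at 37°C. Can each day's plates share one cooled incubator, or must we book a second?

Putting different preparations through one schedule made me pause, because that can disguise a difference in requirements as a difference in ability. Glutathione in an enzyme screen, for instance, boosts some transferases while silencing others.

Such bias needs candidates with different optima. It arises in this assay when CCR5 lacks its N-terminus and relies on a soluble peptide. That receptor appears to engage slowly, and needs peptide throughout a hold near 27°C, so an 18°C hold undersells it.

Both of your stocks, however, carry the same complete receptor, for which 18°C is the appropriate arrest temperature. Book one incubator, hold all the plates together, and warm them as proposed.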